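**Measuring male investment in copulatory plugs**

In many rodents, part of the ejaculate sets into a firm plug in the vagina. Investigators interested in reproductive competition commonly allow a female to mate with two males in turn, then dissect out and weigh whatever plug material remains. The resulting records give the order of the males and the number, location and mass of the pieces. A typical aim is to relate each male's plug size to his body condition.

Such pieces are what remains after a second male dislodges some or all of an earlier plug and deposits his own. His secretion may fuse with any remnant, and the combined mass may later break elsewhere than at the join. Thus, in bank voles, a cervical piece can contain both ejaculates while the rear piece contains only part of the second. Allocating by location then undercounts the second male and overcounts the first male's remnant by an equal, unknown amount.

Record the location and mass of each piece and their sum. Whenever mixing is suspected or confirmed, treat both individual masses as missing, and report how many cases were excluded. These cases remain useful for studying retention, although retention judged by eye is unconfirmed.

Obtain plug size from a separate single mating, after resting the male for a week or longer. Alternatively, use seminal vesicle mass, having checked it against single-male plugs in the same population.

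Evidence on mixing is limited, and its frequency in other species is not established. It can be checked by isotopically labelling one male.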